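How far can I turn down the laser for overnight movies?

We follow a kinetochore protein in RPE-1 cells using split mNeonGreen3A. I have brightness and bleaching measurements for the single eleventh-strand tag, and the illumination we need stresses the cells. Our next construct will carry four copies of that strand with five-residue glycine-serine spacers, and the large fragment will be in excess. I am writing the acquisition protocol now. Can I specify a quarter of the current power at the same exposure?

Quartering the power would leave you with only about a third of your present signal. Four native strands are little brighter than one, probably because they associate with each other instead of complementing. Fix the repeat first, then set the laser.

1. Model the array alone for hydrophobic contacts, and inspect the complete barrel for expendable residues. Here the closing aspartate and two methionines matter little to folding, while the methionines join a predicted cluster. That prediction is only moderately confident, so measurements must decide.

2. Make the essential change by keeping only residues 1–13 in every copy. Build variants with one or two aspartates appended to encourage repulsion, and try each with tyrosine in place of phenylalanine 12. Leave the spacers alone.

3. Attach each array to H2B or a trimmed SUMO domain, since free arrays are dim. If synthesis fails, double the repeats through successive BglII/BamHI ligations. The junction supplies a glycine and serine within the spacer.

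4. Screen the arrays side by side with the native array, as single strands can look fine and still repeat badly. Put a reference fluorophore on the tag's transcript and a different marker with strands 1–10. Transfect a fourfold excess of large-fragment plasmid, holding total DNA constant.

5. Gate on that marker and compute B = median(split signal/reference signal). Using single-copy controls, calculate the gain B(n)/B(1). Also compare B with intact mNeonGreen3A, because a weak single tag flatters the gain. Confirm that the emission spectrum is unchanged, and inspect high expressers for aggregates, especially if you extend to eight copies.

Finally, move the winner onto your kinetochore protein and measure its brightness relative to your current label. Divide the present power by that ratio as a starting point, then check image quality. With four good repeats, expect to need roughly half the power.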